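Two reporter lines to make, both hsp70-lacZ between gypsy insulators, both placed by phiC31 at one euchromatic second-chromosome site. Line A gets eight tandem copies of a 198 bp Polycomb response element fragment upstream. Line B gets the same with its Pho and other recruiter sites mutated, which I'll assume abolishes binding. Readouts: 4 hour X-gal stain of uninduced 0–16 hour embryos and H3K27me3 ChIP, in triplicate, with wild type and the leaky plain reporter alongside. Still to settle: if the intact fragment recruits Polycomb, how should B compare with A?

A Polycomb response element works through sequence-specific proteins such as Pho, which bring in PRC2 and PRC1. PRC2 lays down H3K27me3 over the neighbouring chromatin, and the nearby promoter is repressed. Here the uninduced leak from hsp70 supplies the activity to be silenced, the gypsy insulators limit outside influences, and the common landing site gives both lines the same surroundings.

Could eight tandem copies silence the reporter just by being repetitive? Repeat-induced silencing in flies is mainly associated with long arrays of whole transgenes, is stronger near heterochromatin, and works through HP1 and H3K9 methylation. This array is only about 1.6 kb, upstream of a single reporter at a euchromatic site, and short multimers of regulatory elements routinely work in fly constructs. B also has the same repeat number and length, so a generic repeat effect would be shared and would not explain a difference in H3K27me3. It would have to nearly extinguish B to hide the staining contrast, which is unlikely and would be evident beside the plain reporter.

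B should therefore stain more strongly than A, at about the level of the leaky plain reporter, while A should be faint or patchy, approaching wild-type background. ChIP with transgene-specific primers at the promoter–lacZ junction should show the reverse order, with clear H3K27me3 enrichment in A and near-background levels in B. That pairing would indicate Polycomb repression that depends on the recruiter sites.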